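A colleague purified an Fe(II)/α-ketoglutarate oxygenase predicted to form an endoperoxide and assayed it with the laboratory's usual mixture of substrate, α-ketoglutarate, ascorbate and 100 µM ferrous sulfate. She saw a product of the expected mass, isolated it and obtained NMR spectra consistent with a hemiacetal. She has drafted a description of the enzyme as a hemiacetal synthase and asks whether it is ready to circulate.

The assignment is premature. Her mixture contains far more iron than the protein binds, and free Fe(II) can break a peroxide bond, leaving an isomer of unchanged mass. Her spectra may correctly describe an artifact. She should repeat the assay without added iron, letting metal retained through a chelator-free purification support catalysis, and keep the supplemented reaction only for comparison. If omission reveals an equal-mass peak eluting elsewhere, she should characterize that compound. This explanation rests largely on inference, which she can test by treating that compound with Fe(II) and ascorbate without enzyme.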